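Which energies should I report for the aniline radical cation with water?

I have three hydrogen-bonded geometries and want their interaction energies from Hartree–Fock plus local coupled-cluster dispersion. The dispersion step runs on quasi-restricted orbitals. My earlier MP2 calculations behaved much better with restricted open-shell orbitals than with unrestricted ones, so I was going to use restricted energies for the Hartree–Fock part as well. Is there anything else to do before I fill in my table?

Best answer: Your table could carry several tenths of a kcal/mol of avoidable error. MP2's preference does not transfer to HFLD, the method you describe, and only the dispersion step requires restricted orbitals. For aromatic radical cations with water, unrestricted Hartree–Fock (UHF) generally gives better totals.

Subtract the counterpoise-corrected UHF fragment energies from each complex's UHF energy, then add your existing dispersion. Read ⟨S²⟩ for the cation and complexes, and try restricted references only if contamination is strong. An excess of 0.2 is just a rough warning, so check one geometry against CCSD(T).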